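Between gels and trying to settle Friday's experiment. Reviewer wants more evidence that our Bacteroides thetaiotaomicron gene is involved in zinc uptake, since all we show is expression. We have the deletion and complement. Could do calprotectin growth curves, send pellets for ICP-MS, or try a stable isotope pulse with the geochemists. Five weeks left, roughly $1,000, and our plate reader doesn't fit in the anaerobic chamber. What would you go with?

I'd go with the stable isotope pulse, provided the geochemists can run samples within three weeks. It measures uptake directly, which is the reviewer's question, and needs no plate reader. Get a quote and ask for spare enriched zinc today, since buying it could eat your time and budget.

- Make Friday a wild-type and deletion pilot. Grow to mid-log in low-zinc defined medium, under conditions where you know the gene is expressed, using acid-washed plastic.
- Wash and resuspend in warm, prereduced medium with glucose and no added zinc. Start with about 1 µM zinc-67 or zinc-70, sampling at 0, 2, 5 and 15 minutes in the chamber. Try 0.1 µM too, since other transporters can hide a high-affinity defect.
- Quench in ice-cold buffer with 1 mM EDTA, wash twice in that and once without EDTA, then digest in trace-metal-grade nitric acid. Include an on-ice pulse for surface binding and a cell-free blank.
- Then run wild type, deletion and complement in biological triplicate at two times in the linear range, normalizing tracer uptake to protein. That's about 25 samples with controls.

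Slower uptake in the deletion, restored by the complement, should answer the reviewer. Ask for total zinc from the same digests, which gets you the pellet experiment almost free. Ordinary quadrupole ICP-MS is sufficient and usually cheaper than a multicollector.

If the geochemists can't commit, send washed pellets from all three strains grown in low and replete zinc. Those 18 samples should fit your budget at typical academic rates, though they show zinc content rather than uptake rate. Freeze spare pellets on Friday so this fallback is already started.

I'd skip calprotectin unless the paper makes a claim about host defense, because it's costly and binds several metals. If you do use it, run the main dose series with excess manganese (about 25 µM) and no added zinc, since manganese starvation can slow wild type too and hide the defect. This may not hold in Bacteroides, so pilot with and without manganese. For cheap supporting evidence, grow plates in the chamber with a TPEN titration and zinc rescue, then bring them out for endpoint reads.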